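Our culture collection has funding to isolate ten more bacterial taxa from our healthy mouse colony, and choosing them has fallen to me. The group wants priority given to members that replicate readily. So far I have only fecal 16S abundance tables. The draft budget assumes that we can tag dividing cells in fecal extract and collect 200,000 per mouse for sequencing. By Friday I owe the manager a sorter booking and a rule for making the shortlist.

Both things I owe depend on having labeled cells. The tag would be EdU, and the extract would be supernatant from a tenfold dilution of feces. I should expect almost nothing to label in that liquid, probably because it cannot support replication. Any percentage I guessed for the budget would be worthless, and a longer sort would mostly collect background. Making the medium half broth should bring labeling near the pure-broth level.

I will run a pilot first, staying anaerobic until fixation.

1. I will disperse fresh feces 1:10 in PBS reduced with 1 mg/mL L-cysteine and clear debris at 700 × g for one minute.
2. I will pellet the bacteria at 6,000 × g for three minutes and keep the liquid.
3. I will mix that liquid 1:1 with autoclaved, reduced brain heart infusion (BHI) containing hemin.
4. After washing and resuspending the cells in reduced PBS, I will dilute them 1:10 into the mixture and give them 20 µM EdU for three hours at 37°C.
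5. I will fix in 40% ethanol, click with 5 µM far-red azide, wash and counterstain with SYBR Green.

Alongside, I need a clicked tube without EdU and a labeled tube in pure BHI. The latter checks a recipe supported only by one laboratory's mice. Signal confined to that tube would point to my medium.

My labeled fraction, f, is positives over DNA-stained cells, minus the no-EdU value. The booking per mouse, in seconds, is 200,000 ÷ (f × events per second × recovery). Cohorts differ, so f must come from these animals.

For the shortlist, I will sequence the initial community, the whole incubated community, the positives and the sheath fluid. After checking for sheath contaminants, I will rank taxa by their share among positives divided by their share after incubation, because handling itself changes composition.

This ranks replication potential in my medium and favors common, fast growers. I will not strike off Bacteroides or Akkermansia for being absent, since some isolates grow without labeling.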